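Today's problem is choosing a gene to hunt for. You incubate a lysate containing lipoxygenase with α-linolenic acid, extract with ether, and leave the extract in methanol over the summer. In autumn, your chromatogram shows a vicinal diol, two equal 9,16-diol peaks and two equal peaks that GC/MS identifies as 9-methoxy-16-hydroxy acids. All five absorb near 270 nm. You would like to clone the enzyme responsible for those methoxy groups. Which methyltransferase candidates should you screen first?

Screen none until you have tested the solvent. We expect epoxytrienes to vanish because leukotriene A4 hydrolyzes in seconds. Yet the 15,16-epoxytriene from α-linolenic acid apparently outlasts half an hour at neutral pH and ether extraction. Methanol then slowly opens it, producing your equal methoxy pair without any enzyme. That survival is inferred from one enzyme system, so repeat the incubation and store half the extract in methanol, half in dry acetonitrile. If the pair grows only in methanol, you have trapped an epoxide by accident, and there is no methyltransferase to clone.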